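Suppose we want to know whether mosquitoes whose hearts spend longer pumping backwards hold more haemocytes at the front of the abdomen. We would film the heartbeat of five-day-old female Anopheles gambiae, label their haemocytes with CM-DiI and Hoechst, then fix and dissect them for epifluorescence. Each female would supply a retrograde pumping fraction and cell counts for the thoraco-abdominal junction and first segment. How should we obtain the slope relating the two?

The slope depends on the counts, and each count equals cells present multiplied by the fraction recognised. Dissection can lower first-segment counts, and it tears flight muscle, which can take up CM-DiI. If, as seems likely, that fluorescence conceals nearby haemocytes, the recognised fraction depends on the damage, and the slope partly reflects your cutting. Counting first removes that dependence and reveals more first-segment cells. Therefore, view each fixed female unopened, count doubly labelled cells at both sites through the dorsal cuticle, and regress those counts on her retrograde pumping fraction.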